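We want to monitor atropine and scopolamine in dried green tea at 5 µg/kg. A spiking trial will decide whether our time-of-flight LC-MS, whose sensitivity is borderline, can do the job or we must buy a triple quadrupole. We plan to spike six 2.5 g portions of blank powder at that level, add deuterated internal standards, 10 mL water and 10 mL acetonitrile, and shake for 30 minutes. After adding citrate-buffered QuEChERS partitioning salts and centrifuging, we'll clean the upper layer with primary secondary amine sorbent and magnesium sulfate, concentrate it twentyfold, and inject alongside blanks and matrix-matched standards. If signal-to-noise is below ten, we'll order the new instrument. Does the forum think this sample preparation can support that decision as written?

The nominal amounts are reasonable. Each portion contains 12.5 ng of each alkaloid, giving 1.25 ng/mL in the acetonitrile and 25 ng/mL after concentration, assuming full recovery. The water hydrates the powder, six replicates are adequate, and the blanks address contamination. Ester hydrolysis should be negligible during a short, mildly acidic extraction.

The partition is less secure. Citrate salts hold the pH around 5 to 5.5, whereas atropine has a pKa near 10 and scopolamine near 7.7. Both will be almost entirely protonated. Wet acetonitrile can carry some organic cations, so recovery need not collapse, but a meaningful share could stay in the aqueous layer or on the leaf solids. Deuterated standards would correct the calculated concentration for that loss. They cannot restore signal, however, and the purchase depends on signal-to-noise.

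The next issue is whether concentration makes up the difference. A twentyfold reduction puts the equivalent of 5 g of tea into each millilitre. Primary secondary amine removes acids and some polyphenols but little caffeine. At a typical 2 to 3% caffeine, even one-fifth carrying through would give 20 to 30 mg/mL, about a million times the analyte concentration. That risks precipitation, column overload and strong ion suppression, so the concentration step may deliver far less than its nominal gain. Making the partition alkaline would help recovery but leave this problem in place.

Would the controls expose these failures? Matrix-matched standards spiked after extraction could reveal poor recovery, but they suffer the same suppression as the samples. Both could look weak on an instrument quite capable of measuring a cleaner extract. A pass would therefore be informative, while a failure would not show that a new instrument is needed. With borderline sensitivity, even a twofold avoidable loss could decide the outcome.

The preparation cannot support the purchase as written, and I recommend two changes. First, replace QuEChERS with acidic aqueous-methanol extraction and mixed-mode cation-exchange clean-up, which retains the protonated alkaloids while caffeine washes away. Second, compare portions spiked before and after preparation with equivalent solvent standards, to separate recovery from suppression. Order the triple quadrupole if signal-to-noise remains below ten once both losses are shown to be small.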